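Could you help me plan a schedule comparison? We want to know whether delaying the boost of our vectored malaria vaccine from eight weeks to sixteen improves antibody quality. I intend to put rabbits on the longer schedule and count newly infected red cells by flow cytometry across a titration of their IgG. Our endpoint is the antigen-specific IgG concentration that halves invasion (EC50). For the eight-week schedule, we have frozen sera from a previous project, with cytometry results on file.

Add an eight-week arm to this experiment and make it your comparator. In growth-inhibition assays, rabbit cohorts given an identical vectored malaria regimen can differ two- to threefold in potency per microgram, and the difference survives re-analysis of the older sera. I wouldn't assume a cytometer escapes it. A shift like that could mimic or mask a benefit of delayed boosting.

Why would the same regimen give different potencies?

The cause isn't known. A change in how specific IgG is quantified doesn't explain it. Colonies might make different antibodies, but vaccine lot, growth-assay variation or chance could also be responsible. The evidence is too slight to set a frequency or an upper limit.

Start with one batch of rabbits, randomized to the two schedules and negative controls. Work out numbers from the between-rabbit spread of log EC50 and the smallest gain that would justify the delay. Leave the eight-week regimen unchanged, and bleed every arm at the same interval after its final dose.

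Once all bleeds are in, assay them together with the arms balanced across plates. Determine specific IgG by ELISA on one tag-free antigen, with affinity-purified specific IgG as the mass standard. Titrate each rabbit's purified IgG, multiply the concentrations by its specific-to-total ratio, and interpolate its EC50. Where invasion is never halved, state a lower bound.

Take the frozen sera individually through both assays as an extra group, without pooling them with the new eight-week arm. If they disagree with the filed results, investigate storage and the assays. Comparing them with the new eight-week arm checks for a shift on your own platform, although a small study may overlook it.

Judge the longer schedule only against the concurrent eight-week arm, reporting the EC50 ratio, its confidence interval and both arms' specific IgG levels.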